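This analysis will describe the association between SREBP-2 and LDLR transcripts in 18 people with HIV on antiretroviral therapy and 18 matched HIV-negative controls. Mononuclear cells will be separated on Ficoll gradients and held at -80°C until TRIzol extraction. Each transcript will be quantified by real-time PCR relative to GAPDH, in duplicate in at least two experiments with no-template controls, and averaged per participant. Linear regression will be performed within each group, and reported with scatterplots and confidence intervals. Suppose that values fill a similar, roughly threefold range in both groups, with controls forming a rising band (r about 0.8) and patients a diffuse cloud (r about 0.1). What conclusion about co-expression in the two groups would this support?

Let's put sizes on these plots. A threefold range spans about 1.6 PCR cycles, giving a standard deviation of roughly 0.4. Averaged technical error is perhaps 0.15 cycles, so it contributes about 15% of the variance. To blur 0.8 down to 0.1, noise would need to supply nearly all the patients' variance, which is unlikely with the same assay and similar spreads.

Could one patient be responsible? With 18 points, an outlier could flip the sign of a slope this close to zero. But hiding a strong correlation would leave us looking at a band plus a stray point, and we have a diffuse cloud.

We also divide both transcripts by GAPDH, whose variation can create correlation. To explain the control band alone, it would need to vary by roughly 0.35 cycles independently of input, yet contribute almost nothing in identically processed patients. It may inflate the correlations somewhat, but it is a poor explanation for the contrast.

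We can therefore conclude that the transcripts covary strongly in controls and significantly less in treated patients. The approximate 95% intervals are 0.53 to 0.92 and −0.39 to 0.54, and comparing Fisher-transformed correlations directly gives z of about 2.7, with p about 0.006. This supports weakened co-expression in mononuclear cells, without establishing its complete absence or whether HIV, therapy or cell composition is responsible.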